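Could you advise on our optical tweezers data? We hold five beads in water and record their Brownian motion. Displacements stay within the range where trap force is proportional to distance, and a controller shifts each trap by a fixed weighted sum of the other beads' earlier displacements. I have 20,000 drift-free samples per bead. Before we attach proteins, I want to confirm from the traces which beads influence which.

Partial directed coherence (PDC) suits this job. It becomes untrustworthy when some couplings are nonlinear, because false links can then spread throughout the network and survive surrogate testing. That would call for a nonlinear cross-check. Your forces are proportional to displacement, your feedback is a weighted sum, and thermal noise drives the motion. The system is linear and stochastic, so proceed normally.

Fit a multivariate autoregression to the five traces, letting the Bayesian information criterion set the order. With lag matrices A_m and sampling rate fs, calculate A(f) = I − Σ_m A_m exp(−2πifm/fs). Bead j's influence on bead i is |A_ij(f)|²/Σ_k|A_kj(f)|². Retain links that are significant against at least 100 surrogates, randomising each trace's phases independently. Compare the result with your controller settings, remembering that nearby beads also interact through the water.

Reports on these measures' accuracy are mixed, so run the same code on simulated traps with known feedback. Unconnected pairs should be flagged no more often than about your significance level.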